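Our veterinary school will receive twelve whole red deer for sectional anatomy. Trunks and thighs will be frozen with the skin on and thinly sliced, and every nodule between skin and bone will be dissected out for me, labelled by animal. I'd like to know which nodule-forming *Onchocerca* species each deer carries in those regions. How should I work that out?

Best answer. With specimens collected by someone else, I first ask whether a processing step has already sorted them. Filtering seawater, for example, skews a microbial census because the smallest cells escape with the discarded water. The equivalent in red deer is skinning, which takes *O. jakutensis* nodules with the hide and leaves most *O. flexuosa* in the back fascia, so that hides alone can't establish composition.

That bias needs a layer to go unexamined. Your slices will be searched from skin to bone, so both locations are already covered.

Go ahead with routine identification. Open the nodules, examine the worms' morphology, and sequence mitochondrial nd5 or cox1 for comparison with reference sequences. Then list the species found in each deer, including any mixed infections.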